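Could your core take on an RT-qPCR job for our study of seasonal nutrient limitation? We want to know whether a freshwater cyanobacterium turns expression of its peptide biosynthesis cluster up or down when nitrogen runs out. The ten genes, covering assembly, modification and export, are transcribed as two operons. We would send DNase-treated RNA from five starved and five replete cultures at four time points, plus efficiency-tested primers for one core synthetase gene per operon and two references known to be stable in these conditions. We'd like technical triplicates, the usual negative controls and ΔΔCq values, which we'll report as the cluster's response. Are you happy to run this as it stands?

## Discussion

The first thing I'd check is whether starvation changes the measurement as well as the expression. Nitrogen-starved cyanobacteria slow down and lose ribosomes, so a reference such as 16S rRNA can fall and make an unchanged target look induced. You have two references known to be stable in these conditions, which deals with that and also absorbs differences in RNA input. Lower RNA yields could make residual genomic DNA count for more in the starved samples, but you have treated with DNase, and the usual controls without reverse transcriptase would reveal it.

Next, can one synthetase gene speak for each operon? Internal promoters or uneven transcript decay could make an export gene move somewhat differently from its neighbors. Could that change the direction as well as the size? Nitrogen starvation alters promoter use and RNA turnover, so I can't assume cotranscribed genes keep their proportions. The synthetases could fall while modification or export genes rise or stay flat. You would then report that the cluster is turned down, with tight replicates and clean controls, and miss the part that was induced. Two flat synthetases could equally lead you to report no response when other genes had moved.

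I can't tell whether your strain does this, or which mechanism would be responsible, but two amplicons leave eight genes untested.

We'd gladly take the job with one change. Please send efficiency-tested primers inside each of the ten genes, and we'll run them on the same forty samples and return ΔΔCq by gene and time point. Describe a cluster response only where the genes agree. If you keep the original two assays, report the results as the responses of those two named genes alone.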